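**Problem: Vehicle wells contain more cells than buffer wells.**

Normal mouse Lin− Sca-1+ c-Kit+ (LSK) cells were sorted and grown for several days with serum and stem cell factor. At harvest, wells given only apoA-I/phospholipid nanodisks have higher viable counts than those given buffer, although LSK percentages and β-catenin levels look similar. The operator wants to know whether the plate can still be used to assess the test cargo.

**Likely cause:** This can be a real response. Unloaded disks can expand both total and LSK cells without measurable β-catenin stabilization. Inhibition by HDL is mostly seen in mutant or fat-fed mice and LDL-stimulated cultures, so its absence here does not imply a faulty plate.

**Action:** Keep the vehicle wells as the cargo's baseline. Switching to buffer would inflate its apparent benefit.

1. Confirm that vehicle and loaded disks matched in lipid composition, lipid and apoA-I dose, and feeding, and that residual detergent matched in all wells. Repeat the culture if they did not.
2. Multiply each viable count by the LSK fraction of viable cells. The same percentage of a larger total means more LSK cells.
3. For total and LSK numbers, report vehicle/buffer as the carrier effect and loaded/vehicle as the added cargo effect. Pair comparisons by independent experiment.

**Confirmation:** The response is not widely replicated and may vary with medium or dose, so titrate unloaded disks over the full culture period. Demonstrating more functional stem cells requires transplantation.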